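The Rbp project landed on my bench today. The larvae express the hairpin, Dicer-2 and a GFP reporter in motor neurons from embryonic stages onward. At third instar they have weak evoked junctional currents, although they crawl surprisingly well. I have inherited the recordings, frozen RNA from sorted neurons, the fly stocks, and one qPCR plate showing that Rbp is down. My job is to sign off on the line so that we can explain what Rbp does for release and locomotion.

Signing off now would credit Rbp with a defect that several depleted proteins might share. Days of Rbp RNAi can cut unc-13 mRNA by about half and deplete Unc-13A almost as much as its own hairpin would. Neither the existing plate nor an off-target search would reveal that.

So my main readouts are Rbp and unc-13, then cac and Rim, with stj if wells remain. Since crawling matters, I'll add Shaker, Shab, Hk, qvr and SKIP, whose loss might raise excitability in compensation. I'll use para to look for a general decline. Both GFP and Dicer-2 go on the plate, because equal reporter levels don't guarantee equal Dicer-2.

I need sorted control neurons with the same driver, transgenes and insertion site, ideally with a non-targeting hairpin. Running unc-13 RNAi through the same panel will give me a benchmark and test reciprocity, which I shouldn't assume.

For each gene I'll compute E^(control Ct − knockdown Ct), with E the amplification factor per cycle, then divide by the geometric mean of that quantity for αTub84B and EF1α, provided they're stable. The spread among biological replicates will tell me how many I need to resolve a 30–50% drop. I won't impose a knockdown cutoff, since losing half a transcript can accompany losing most release.

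A partner counts as preserved only if its confidence interval excludes a meaningful decrease. I'll follow any drop with staining, summing the partner's intensity inside each Brp-marked active zone.

If a partner is down, I'll report a combined perturbation. A non-overlapping hairpin or mutant can distinguish coupling from off-target silencing, and restoring the partner can test its contribution. I need those checks because the evidence is thin: the mechanism is unknown, and some changes could reflect background or RNAi itself.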